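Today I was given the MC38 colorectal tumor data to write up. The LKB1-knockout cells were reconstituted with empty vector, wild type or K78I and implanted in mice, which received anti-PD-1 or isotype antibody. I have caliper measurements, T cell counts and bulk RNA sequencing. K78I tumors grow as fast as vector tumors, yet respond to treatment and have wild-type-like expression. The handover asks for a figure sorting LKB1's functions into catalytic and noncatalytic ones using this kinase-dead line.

It's tempting to put growth in the catalytic column and the rest in the other. That only works if K78I has no activity, and it reportedly retains something like 10%. If transcription and treatment response need a little phosphorylation while growth suppression needs a lot, I'd get exactly this pattern with no scaffolding at all. The growth curves can't certify that the enzyme is dead.

What I need above all is a D194A line. Losing the magnesium-binding aspartate inactivates the kinase, and I'd expect its expression profile to sit with the knockout. I'll compare all four lines with the LKB1 proteins at equal levels, treating K78I as partial activity.

Next I'll measure phospho-AMPK and phospho-SIK over the vector background, since leakiness may depend on substrate and expression. Mixing one part wild-type lysate with nineteen parts knockout lysate will tell me whether I can see a 5% signal.

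Growth, infiltration, treatment effect and transcription each get a separate rescue fraction, (mutant − vector)/(wild type − vector). For RNA I'll use log values of genes that wild type clearly moves. These responses can plateau, so the fractions won't tell me how active the enzyme is.

The figure then needs three columns. Functions restored by K78I but not D194A appear to need little activity. Those restored by neither appear to need more. Only those restored by both belong under kinase-independent.

Before trusting a failure to rescue, I'll check that the mutant reaches the right compartment and still pulls down STRAD and MO25. Rescuing the knockout with a constitutively active substrate would strengthen a catalytic interpretation.

The case for low activity is less direct for immunotherapy than for transcription, so D194A needs its own treatment arms. For now my draft will say: "Hypomorphic K78I restored transcription and anti-PD-1 sensitivity but not growth control, consistent with different activity thresholds. An inactive allele is required to exclude scaffolding."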